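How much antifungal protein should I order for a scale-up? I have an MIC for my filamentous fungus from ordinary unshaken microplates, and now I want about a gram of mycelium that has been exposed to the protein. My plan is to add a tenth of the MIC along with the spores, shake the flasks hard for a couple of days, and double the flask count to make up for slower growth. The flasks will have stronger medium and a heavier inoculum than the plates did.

Order enough for a pilot first, as you could harvest nothing. Added with the spores in shaken flasks, such a protein can block growth at about 1/60 of its plate MIC and leave only a twentieth of normal biomass at 1/130. Don't rely on stronger medium or extra spores for protection.

Those figures come from one protein and fungus, so check yours. In your exact flask setup, halve the dose repeatedly from MIC/16 to about MIC/1,000, weigh against untreated cultures, and pick reproducible partial growth. If you only need the acute response, briefly treat pregrown mycelium instead.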